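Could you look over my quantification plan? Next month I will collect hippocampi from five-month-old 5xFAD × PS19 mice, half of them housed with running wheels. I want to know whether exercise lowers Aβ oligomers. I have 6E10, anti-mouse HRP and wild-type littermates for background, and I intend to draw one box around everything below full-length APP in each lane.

Give each band its own box, and drop anything near 55 kDa from the sum. PS19 hippocampus shows a band there on 6E10 blots despite having no human APP, so in your cross it could pass for an oligomer, even with clean wild-type lanes. 6E10 probably recognizes human tau, but your secondary might be picking up mouse IgG. Exclusion protects you either way, at the risk of missing some real Aβ. If you need that band, run matched PS19-only lysate and a blot without 6E10, and count it only once an end-specific antibody confirms Aβ.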